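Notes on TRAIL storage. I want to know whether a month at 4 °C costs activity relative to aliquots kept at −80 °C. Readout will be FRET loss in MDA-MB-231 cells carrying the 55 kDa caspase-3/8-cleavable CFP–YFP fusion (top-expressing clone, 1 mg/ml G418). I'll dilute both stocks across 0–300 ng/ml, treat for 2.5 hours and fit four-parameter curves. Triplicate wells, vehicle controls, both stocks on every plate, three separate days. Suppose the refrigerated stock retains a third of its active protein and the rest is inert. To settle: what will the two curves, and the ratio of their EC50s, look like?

If this experiment gave you the wrong ratio despite clean controls, I would first look at the cells, since vehicle wells cannot show that their sensitivity is unusual. A top-expressing clone may respond differently from the parental line, and abundant reporter could compete with natural caspase substrates. That could move the absolute EC50 considerably. To distort your comparison, though, it would have to affect the two stocks differently. With the lost fraction inert, 30 ng/ml of refrigerated stock presents the same stimulus as 10 ng/ml of frozen stock, so any peculiarity of the clone cancels. The same holds for a nonlinear relation between cleavage and FRET ratio.

The other route to a wrong number is a poorly defined plateau. Your highest refrigerated dose supplies only 100 ng/ml in frozen-stock equivalents, and 2.5 hours is an early reading. If the frozen EC50 approached 100 ng/ml, the refrigerated curve would stop around its midpoint, and a free fit could mistake the shift for a smaller maximal response. MDA-MB-231 cells are TRAIL-sensitive, so an EC50 of a few tens of ng/ml or less is a reasonable rough expectation, depending on the preparation. That would leave the weaker curve slightly unfinished at worst, which you would see in the data and could handle with shared plateaus.

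Expect two curves of the same shape on a log-dose axis, with the same starting ratio, slope and limiting FRET loss, and with the refrigerated curve shifted right by about 0.48 log units. The EC50 ratio, refrigerated over frozen, will be about 3. The refrigerated stock may show somewhat less FRET loss at 300 ng/ml, where it should match the frozen stock at 100 ng/ml. Fit each plate's pair with a common top, bottom and slope, and extend the doses only if the frozen curve has not levelled off.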